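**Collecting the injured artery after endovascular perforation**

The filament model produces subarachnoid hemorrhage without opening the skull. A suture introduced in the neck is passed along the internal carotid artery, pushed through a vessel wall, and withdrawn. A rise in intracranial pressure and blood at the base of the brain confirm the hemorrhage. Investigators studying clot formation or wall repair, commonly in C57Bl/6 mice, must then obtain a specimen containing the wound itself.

The specimen must begin at the carotid canal. Although illustrations generally show perforation at the carotid bifurcation, in C57Bl/6 mice it usually appears to occur in the proximal intracranial carotid. A block confined to the bifurcation can therefore miss most tears.

The likely explanation is a bend just inside the skull. To follow it, the filament must turn through 180° minus the angiographic angle, about 55° in C57Bl/6 mice and about 16° in CD1 mice. A stiff tip probably carries straight on. Distal punctures seem commoner in CD1 mice, although proximal ones remain frequent.

Establish the local pattern first in freshly euthanized animals, with the intended strain and filament. Push about 2 mm beyond resistance and leave the filament as a marker for the tiny hole. Resistance is no guide to position, as it may originate at the bend or never occur. Cut the skull laterally from the foramen magnum, remove the calvarium, and separate brain from base by gentle pressure on the cerebellum. Trace the filament from the canal, record its exit, and sever it before taking out the brain.

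In experimental animals, **transect the artery under direct vision, flush with the canal's inner opening**. Place the distal cuts beyond the bifurcation, preserving a stump of the middle cerebral artery and the first part of the anterior cerebral artery, since the site differs among individuals.

Section from proximal to distal, and accept a breach only when intact vessel borders both sides. An absent or marginal breach calls for examination of the stump in the skull base. Repeated failures may warrant decalcifying artery and bone together.

These landmarks rest on limited observations and have not been validated histologically. The effects of strain and filament size have not been separated, and any influence of site on outcome is unknown. Repeat the mapping whenever strain, species or device changes.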